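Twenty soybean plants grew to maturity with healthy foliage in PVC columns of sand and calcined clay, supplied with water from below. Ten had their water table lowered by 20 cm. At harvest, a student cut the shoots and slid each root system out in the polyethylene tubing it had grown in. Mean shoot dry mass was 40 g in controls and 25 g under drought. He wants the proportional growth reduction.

Droughted mass equals control mass multiplied by (1 − f), where f is the fraction lost. Rearranging gives f = 1 − droughted/control.

Reading f as a drought effect requires sound controls. That becomes doubtful when soybean grows against bare PVC, where it can be stunted and shallow-rooted, or in clay that causes necrosis. Here polyethylene separated the mix from the wall, and plants matured with healthy leaves, so neither concern applies.

The ordinary calculation stands: f = 1 − 25/40 = 0.375. He should report about 38%, with a confidence interval based on variation among columns.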